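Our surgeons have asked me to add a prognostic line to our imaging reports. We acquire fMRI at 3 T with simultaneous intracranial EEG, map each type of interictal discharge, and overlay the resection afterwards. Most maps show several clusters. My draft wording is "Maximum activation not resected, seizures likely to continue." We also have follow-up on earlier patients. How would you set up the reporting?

Reserve that warning for maps in which no significant cluster was resected. Contacts reduce the signal around them, possibly pushing the important activation down the ranking, and outcomes are often good when a secondary cluster is removed.

Threshold positive responses at z > 3.1 with cluster P < 0.01. Report only maps whose two leading cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1, and expect to lose about half. Then choose the wording.

- If every significant cluster remains, write "This suggests a poor outcome."
- If the top cluster remains but another was removed, write "This is indeterminate," however far away the peak is.
- If the top cluster overlaps the cavity and its peak lies outside but within 2 cm, also write "This is indeterminate."
- If the top peak was removed, write "This is concordant but does not assure success."

Review all confident maps for each patient, and see whether another threshold changes the wording. Support for this scheme is modest and inconsistent across centres, so try it on your earlier patients before adopting it.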